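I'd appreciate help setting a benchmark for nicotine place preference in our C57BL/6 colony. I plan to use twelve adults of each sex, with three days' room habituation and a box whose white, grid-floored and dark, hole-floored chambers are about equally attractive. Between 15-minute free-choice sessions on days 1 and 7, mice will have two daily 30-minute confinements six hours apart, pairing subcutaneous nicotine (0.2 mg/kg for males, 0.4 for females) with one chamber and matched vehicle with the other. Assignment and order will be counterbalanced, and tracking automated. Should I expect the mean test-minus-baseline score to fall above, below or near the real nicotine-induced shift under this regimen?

The score has to carry an association from the injection through to time spent in a chamber, so I would look for places where it could leak away or pick up something else.

Starting with the nicotine, some could linger from a morning injection into the afternoon vehicle session and weaken the contrast between chambers. That would require active levels to persist for hours, but its plasma half-life in mice is roughly ten minutes or less. Most exposure therefore falls within the 30-minute confinement, and essentially none remains six hours later. Cotinine lasts longer but is far too weak at these doses to make the vehicle session a second drug pairing.

Next, the learned preference has to be separated from everything else that changes between days 1 and 7. As mice become used to handling, they might grow more willing to enter the white chamber. This would inflate the score if nicotine were always paired with white or with each animal's less preferred side, where regression to the mean would add to it. Your chambers start about equally attractive and assignment is counterbalanced, so such drift helps half the scores and hurts the other half. Equal confinement also leaves neither chamber substantially more novel.

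Finally, position becomes tracked seconds, and a dark mouse could be lost against the dark chamber. The losses would need to favor one treatment or consume much of the session to matter. With counterbalancing and the same tracking on both days, occasional dropouts will contribute very little.

You should expect the mean score to fall near the real nicotine-induced shift for this regimen. That shift may be modest and individual scores will scatter, but there is no good reason to expect a systematic overestimate or underestimate. Record the benchmark as the change in seconds spent in the nicotine-paired chamber, separately for each sex and its dose, and state whether doses refer to free base.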